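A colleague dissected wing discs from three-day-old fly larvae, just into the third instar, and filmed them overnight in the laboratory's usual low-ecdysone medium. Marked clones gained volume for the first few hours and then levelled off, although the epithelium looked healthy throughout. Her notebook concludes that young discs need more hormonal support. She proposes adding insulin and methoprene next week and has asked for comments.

She should try adenosine deaminase before either hormone. In the larva, secreted deaminases remove extracellular adenosine, which can suppress proliferation. Her medium was designed mainly around older discs, and young explants may stop growing in it without visible damage. The plateau alone therefore cannot identify a missing hormone.

For the repeat, she should divide sibling discs at dissection between vehicle and 8.3 ng/ml enzyme, made by adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml of medium. She should compare mitoses and hourly volume growth, ln(V₂/V₁)/(t₂ − t₁), late in the culture, with unimaged discs as a check on phototoxicity. This comparison matters because the reported benefit is qualitative, and her enzyme lot may need titrating.

Sustained growth with the enzyme would show that the plateau depended on the medium, though it would not prove that adenosine caused it. If nothing improves, insulin signalling deserves attention, along with oxygen and compression. Methoprene, a juvenile hormone analogue, reportedly does not help such cultures and can stay out.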